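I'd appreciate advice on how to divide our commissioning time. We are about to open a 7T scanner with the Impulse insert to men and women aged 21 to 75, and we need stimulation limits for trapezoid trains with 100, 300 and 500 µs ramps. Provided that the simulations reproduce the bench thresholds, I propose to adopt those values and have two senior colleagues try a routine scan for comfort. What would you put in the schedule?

Give most of the time to measuring x thresholds in the magnet. Matching bench and simulated values mislead on that axis of the Impulse: facial sensation starts about 40% lower than the bench indicates at 300 µs, and the threshold is low across your ramp range in both sexes. Two senior colleagues could easily miss this, because thresholds rise with age and differ more than twofold between individuals.

Schedule volunteers from 21 to 75 instead. Slide each fully into the actual RF coil, and image the glabella's distance from isocenter, as every centimeter footward adds about 20 mT/m. For each ramp, go up 20 mT/m at a time until sensation appears, then home in 2 mT/m at a time. Analyze by logistic regression with age and axial offset, without dropping people who reach maximum output unstimulated.

For y and z, use the bench as a rough guide, allowing for thresholds a fifth lower. Put the x limit under the young adults' median, and use a 2 cm footward placement for demanding protocols that can spare some lower-brain resolution.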